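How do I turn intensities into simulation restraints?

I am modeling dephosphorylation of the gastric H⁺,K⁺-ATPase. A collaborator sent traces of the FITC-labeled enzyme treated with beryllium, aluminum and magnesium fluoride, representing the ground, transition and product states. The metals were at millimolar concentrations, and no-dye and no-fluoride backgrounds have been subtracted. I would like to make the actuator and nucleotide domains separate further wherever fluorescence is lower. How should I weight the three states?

Give the aluminum trace zero weight, and restrain that state from structural data. Millimolar aluminum with fluoride causes heavy, seemingly nonspecific FITC quenching, which your model would convert into a fictitious domain opening. Your background subtractions leave it intact, since it appears only when dye and complex are both present.

Ask your collaborator for a true E2P trace (5 mM MgCl₂ plus 5 mM phosphate), and compare the beryllium and magnesium responses with its sign and fractional size. Even those suggest only a direction of movement, so do not convert them into distances.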